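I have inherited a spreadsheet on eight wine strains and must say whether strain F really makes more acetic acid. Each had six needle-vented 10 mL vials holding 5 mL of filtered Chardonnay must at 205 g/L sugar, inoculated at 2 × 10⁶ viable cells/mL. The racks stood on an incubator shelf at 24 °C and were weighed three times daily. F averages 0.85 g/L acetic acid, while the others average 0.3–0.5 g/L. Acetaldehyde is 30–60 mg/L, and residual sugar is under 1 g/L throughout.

Could the vessel explain a high value? It can when vials this size are shaken. Replicates drift apart, probably through oxygen uptake, and although a shaken 5 mL fill tends to make less acetic acid, a shaken 3 mL fill makes far too much of both that and acetaldehyde. Its mean CO2 curve can meanwhile look just like that of a bigger shaken vessel.

These vials held 5 mL and stood on a shelf, which is the most repeatable of those arrangements. There was no shaking to blame, so I will do the ordinary strain comparison.

1. I check completion. Every vial is below 1.5 g/L sugar, so the end products are comparable.
2. I divide each cumulative mass loss in grams by 0.005 L and smooth the curves with loess at span 0.45.
3. I calculate theoretical CO2 as 0.482 × 205 = 98.8 g/L. Lag is the time to 2 g/L. I subtract it from the times to 35%, 50% and 80% of the theoretical amount, which are 34.6, 49.4 and 79.0 g/L.
4. I calculate each trait's CV within each strain as 100 × SD / mean, then average over strains. Small vials have not behaved alike in every lab, so this is my local check. Total CO2 loss should have a CV under about 3%.
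5. I plot acetic acid for the individual vials and, if spreads are similar, run a one-way ANOVA with Tukey comparisons. I report F's differences with confidence intervals.

If those intervals exclude zero, I will write that F produces more acetic acid in this must. Normal acetaldehyde everywhere and normal acetic acid in the other seven fit that reading. The existing data can answer the question, and I see no reason to repeat the fermentations.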